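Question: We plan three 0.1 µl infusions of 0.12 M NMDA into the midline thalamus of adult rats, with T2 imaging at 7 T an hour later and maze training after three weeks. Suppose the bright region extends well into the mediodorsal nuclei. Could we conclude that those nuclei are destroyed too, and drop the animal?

Best answer: You would be reading permanent loss from an immediate reaction. Tissue can react to an insult well beyond the part that dies, so an early outline tends to be too generous. Here the brightness probably reflects oedema, and you could discard rats whose lesions end up nicely confined.

The one-hour signal is typically clear, at its largest, and nearly absent with vehicle, so it is useful for spotting failures. However, it averages about five times the final volume, with ratios too variable to correct. Keep these rats, and judge spread afterwards by outlining the neuron-free zone on NeuN sections. Low-magnification cresyl violet tracing can show only half of it, and less after long survival. Results differ between labs, so compare your first scans, including vehicle controls, with NeuN before setting any exclusion rule.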